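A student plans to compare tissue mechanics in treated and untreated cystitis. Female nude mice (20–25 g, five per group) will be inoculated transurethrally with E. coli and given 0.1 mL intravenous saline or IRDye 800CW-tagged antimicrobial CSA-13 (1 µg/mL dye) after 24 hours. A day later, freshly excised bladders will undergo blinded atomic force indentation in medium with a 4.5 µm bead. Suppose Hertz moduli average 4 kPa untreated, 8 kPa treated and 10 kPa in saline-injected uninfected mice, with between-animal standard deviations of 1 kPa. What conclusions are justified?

Your bead senses resistance in the outer few micrometres of tissue, so oedema, cell damage and epithelial shedding can all affect the modulus. If treatment did nothing, treated bladders should sit near 4 kPa. They are 4 kPa higher, with a rough 95% interval of 2.5–5.5 kPa.

Could the dye produce that rise? Each mouse receives only 0.1 µg, or 4–5 µg/kg. Already conjugated, it has no plausible way to crosslink enough tissue to double its stiffness, and its fluorescence does not enter the force measurement.

Could membrane-active CSA-13 stiffen tissue directly, mimicking recovery while the cystitis continues? That would also require a doubling, a day after a small systemic dose. Reduced infection-related injury is much likelier, although treated uninfected mice would test the distinction.

You can conclude that infection softens the probed bladder tissue by about 60%, and that tagged CSA-13 leaves it substantially closer to normal, removing about two-thirds of the deficit at 48 hours. Treated tissue remains about 2 kPa softer than uninfected tissue, so call this partial normalization of local stiffness. A further claim of bacterial clearance would need colony counts.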